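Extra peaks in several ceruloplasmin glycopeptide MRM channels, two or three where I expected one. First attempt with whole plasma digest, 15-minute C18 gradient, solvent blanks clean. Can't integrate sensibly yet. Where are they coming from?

Most likely they're other plasma glycopeptides with similar precursor m/z, especially if you're monitoring oxonium ions such as 204 or 366, which nearly all of them produce. Add a peptide-plus-HexNAc (Y1) transition and run digested purified ceruloplasmin alongside. Peaks found only in plasma are probably interferences.

Peaks present in both may be sialic acid linkage or branching isomers, which you can sum for composition-level results. However, one that coelutes exactly with a more sialylated glycoform suggests in-source fragmentation, even if lowering the cone or declustering voltage doesn't shrink it. In some sources spraying and drying matter more, so also try lower desolvation temperature, gas flow and capillary voltage, and see whether it falls relative to the parent.

For the next run, stretch the gradient to 30 to 40 minutes and quantify on Y1, matching retention and ion ratios to the standard. If it's still crowded, immunocapture ceruloplasmin, since general glycopeptide enrichment keeps the interferences.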